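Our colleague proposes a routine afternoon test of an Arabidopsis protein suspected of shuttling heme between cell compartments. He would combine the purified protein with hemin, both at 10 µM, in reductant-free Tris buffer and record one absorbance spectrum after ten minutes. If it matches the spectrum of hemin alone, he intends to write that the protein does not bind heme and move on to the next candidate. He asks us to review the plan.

That sentence could dismiss a real carrier whose signal simply hadn't developed yet. Exactly this mistake would be made with HtpA from the bacterium Shewanella oneidensis, where the heme peak near 412 nm takes upwards of four hours to emerge without reductant. With 5 mM dithiothreitol (DTT), HtpA's peak is both quicker and taller. We can't assume the same of a plant protein, but one early spectrum cannot distinguish slow binding from none.

If his first scan is negative, he should run parallel mixtures with and without 5 mM fresh DTT, each accompanied by hemin-only and protein-only tubes of identical age. He should hold them in darkness at 20 °C and record 300–600 nm at mixing, after half an hour and hourly for six hours. Each spectrum is corrected for buffer before both controls are subtracted.

A late peak counts if it levels off and is absent with a similarly treated nonbinding protein. Continued flat traces call for a folding check and then a trial of oxygen-free sodium dithionite. We recommend approving the plan with these additions.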